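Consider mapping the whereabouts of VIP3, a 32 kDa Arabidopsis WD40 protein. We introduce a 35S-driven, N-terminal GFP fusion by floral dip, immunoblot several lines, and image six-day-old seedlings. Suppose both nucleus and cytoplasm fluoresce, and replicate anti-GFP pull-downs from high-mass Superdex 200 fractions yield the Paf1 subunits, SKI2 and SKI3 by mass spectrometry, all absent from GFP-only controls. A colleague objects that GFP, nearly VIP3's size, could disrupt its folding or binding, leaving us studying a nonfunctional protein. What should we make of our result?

I start with what GFP tagging relies on: a protein that folds independently and has an accessible terminus away from essential contacts. Relative mass matters little. A WD40 propeller is a compact domain, and although its termini help close the ring, they generally emerge at the surface and can accommodate a tag.

Could the tag nevertheless spoil folding or binding? To explain away this result, it would have to prevent assembly. Yet the fusion is recovered from high-mass fractions with two coherent sets of partners, neither recovered by GFP alone. Misfolded aggregates would more likely bring down chaperones and miscellaneous proteins.

I also wonder whether 35S-driven excess or cleaved GFP contributes to the fluorescence. The immunoblots will reveal substantial cleavage, and unassembled fusion could affect relative brightness, but neither explains those specific partners.

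I would conclude that GFP-VIP3 is competent to assemble and that VIP3 associates with both the nuclear Paf1 complex and the cytoplasmic SKI complex, matching the imaging. The size objection doesn't undermine that reading. Rescue of a vip3 mutant would establish the further claim that the fusion supplies full biological function.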